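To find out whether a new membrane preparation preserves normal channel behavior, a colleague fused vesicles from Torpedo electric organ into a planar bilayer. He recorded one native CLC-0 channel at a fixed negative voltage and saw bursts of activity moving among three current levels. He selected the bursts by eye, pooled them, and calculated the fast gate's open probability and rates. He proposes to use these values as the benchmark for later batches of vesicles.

The weak point is the selection of bursts. Native CLC-0 has a slow gate that shuts both pores together. Its long closures make obvious gaps, but its brief ones can sit inside an apparent burst and resemble moments when both fast gates are shut. They lower the apparent open probability and opening rate while barely changing the closing rate. At an open probability near 0.6, leaving a tenth of the time in slow closures makes the opening rate about a fifth too low. Batches could then seem to differ merely because their records were trimmed differently.

He should inspect a copy filtered at about 5 Hz to see the slow closures, then idealize a separate copy at about 100 Hz. Next, he should plot the cumulative zero-current dwell distribution on semilogarithmic axes and fit its initial straight portion for the time constant τ₀. A tail above that line indicates slow closures.

The essential step is to discard every zero-current event longer than about 5τ₀, with all its time and both bordering transitions. A τ₀ of 10 ms gives a 50 ms cutoff, but he must measure his own and reassess it whenever voltage, chloride, pH or temperature changes.

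With Tᵢ as the retained time with i pores open and Nᵢⱼ as the transition counts, the open probability is Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). Each pore opens at α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closes at β = (N₂₁ + N₁₀)/(2T₂ + T₁). Dwells near the filter's dead time require a missed-event correction.

Before adopting the benchmark, he should confirm that occupancies follow (1−Po)², 2Po(1−Po) and Po², that τ₀ ≈ 1/(2α), and that N₁₂/T₁ is not appreciably larger than α. Because the cutoff is only a convention, he should vary it from 4τ₀ to 10τ₀ and report the effect and the fraction of time discarded. The briefest slow closures escape any cutoff, so failed checks call for a model with explicit inactivated states.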